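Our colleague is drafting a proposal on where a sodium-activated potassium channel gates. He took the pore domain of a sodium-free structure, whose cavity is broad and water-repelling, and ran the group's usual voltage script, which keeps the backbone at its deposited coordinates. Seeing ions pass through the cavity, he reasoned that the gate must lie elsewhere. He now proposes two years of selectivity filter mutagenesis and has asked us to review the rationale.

This run cannot exclude a cavity gate. Such a gate may work by a small inward movement of the helices that turns hydrophobic residues toward the axis and drives water out. The script forbids that movement, so ions could pass whether the structure is functionally open or closed. Mobile side chains do not remove the bias.

Before committing to the mutagenesis, he should rerun it alongside a known open structure. Restraints belong in the first 50 ns or so, while water fills the pore. Each protein should then move freely for at least 200 ns at zero voltage, until hydration and pore geometry level off. Current should come from five to ten unrestrained, microsecond-scale repeats at 300 mV in 1 M KCl.

A marked fall in both water and current against the control would put the cavity back in the proposal, even if some water remains. Any contraction should be slight, recur across repeats, spare the control and preserve the tetramer, and he should check for intruding lipids. The filter would still deserve attention, since a dewetted cavity can be an intermediate.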